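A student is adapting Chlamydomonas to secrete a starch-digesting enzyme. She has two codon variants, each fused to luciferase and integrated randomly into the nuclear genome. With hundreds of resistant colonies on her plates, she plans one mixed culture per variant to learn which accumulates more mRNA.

**What could her mixtures conceal?** They could hide a real transcript difference. Non-expressers often predominate, leaving RT-qPCR near background while luciferase remains informative.

**How should she proceed?** She should test activity in equally many clones, about 160 per variant. If few express, she extracts RNA from each variant's five strongest after retesting. She reports this as a top-clone comparison, stating the percentage expressing separately.

**Is that always necessary?** No. Support is slim, and labs see anywhere from under 5% to about 80% expressing. She should count hers and verify that mRNA parallels activity.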